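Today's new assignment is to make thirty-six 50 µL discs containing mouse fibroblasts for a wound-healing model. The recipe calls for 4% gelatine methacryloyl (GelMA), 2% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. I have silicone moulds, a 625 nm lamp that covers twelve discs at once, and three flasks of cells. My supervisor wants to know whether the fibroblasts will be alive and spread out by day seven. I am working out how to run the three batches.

My biggest decision is when to let the cells get warm. Ten minutes of light can set these discs with most of the DMA unconsumed. With a bench cure and warm rinses, I could lose half the cells or more, however fast I move. Cold makes DMA much less harmful, so both curing and washing belong at 4 °C.

The day before, I'll put the lamp, moulds and wash medium in the cold room. DMA stays at 2%, about my upper limit. Using blank ink, dissolved warm, I'll find the lowest temperature at which I can still pipette. Then I'll try ten minutes at about 44 mW/cm² in the cold and leave the blanks at 37 °C for an hour. If they melt, they were mainly cold-set and need more exposure.

I'll also measure the stiffness of cold-cured and bench-cured blanks. This recipe should end up similar either way, but prechilling stiffens some other GelMA gels, so I won't assume a match. A timer will keep chilling equal across batches.

On the day, I'll harvest one flask just before each batch, since even ice doesn't keep waiting cells healthy for hours. The cells go into cooled ink, straight into moulds and under the lamp. Without leaving the cold room, each disc gets two ten-minute washes in 3 mL of medium. Then it gets fresh medium, and only then does it go to 37 °C.

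Two batches will follow that route, and the third will be my room-temperature control. That matters because the evidence is slim, and cold washing hasn't been tested apart from cold curing. I'll check this line's cold tolerance beforehand too.

I'll stain on days 0, 1 and 7 and look for spreading. Day zero will flatter the result. Even with cold handling, roughly a third may stain dead on day one, so I'll judge recovery at day seven.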